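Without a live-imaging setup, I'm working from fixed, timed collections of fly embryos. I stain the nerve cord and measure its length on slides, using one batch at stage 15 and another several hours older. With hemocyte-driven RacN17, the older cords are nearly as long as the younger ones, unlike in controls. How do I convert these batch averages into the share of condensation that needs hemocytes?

You need another collection first, from a serpent mutant in which hemocytes never develop. Costain for hemocytes to establish that the heads lack them too. For mutants and siblings, take S = (younger mean − older mean)/younger mean. The share is 1 − S(mutant)/S(sibling).

Your present slides would overestimate it. RacN17 parks collagen IV-secreting cells at the anterior end, and these embryos fare worse than those missing the cells entirely, with protruding guts, warped cords and less shortening. That contrast has been only lightly tested, so score both sets of slides for these defects.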